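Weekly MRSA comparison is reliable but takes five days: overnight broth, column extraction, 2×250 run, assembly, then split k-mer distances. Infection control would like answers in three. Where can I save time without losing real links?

Three days is realistic if you drop the broth, shorten the run and skip assembly.

Extract directly from a fresh, pure plate, which saves a night. Keep the lysostaphin step, about 30 minutes at 37°C, and your columns, since changing those saves little. If the primary plate is mixed or sparse, you'll still need a subculture, so ask the diagnostic lab to keep its susceptibility purity plates for you.

Switch to 2×150, which takes about 24 hours rather than 39 with MiSeq v2 chemistry and is ample for 31-base split k-mers. You'll get 40% less data from the same number of reads, so size batches for about 50×. Then run SKA2 directly on the reads, with a minimum k-mer count of around five at that depth, and assemble later if you need to. That puts extraction, libraries and loading on day one, sequencing on day two and reporting on day three.

Before switching, trim some previous runs to 150 bases and check that known links survive and no false ones appear, especially for pairs near your threshold, because distances from reads and assemblies can differ slightly. Run one batch with both extraction methods too. Report anything below 30× or apparently mixed as unresolved and repeat it. At low depth, a count of five discards real SNPs and can make unrelated isolates look linked. For a provisional answer while you wait, rebuild with a `--min-count` chosen using `ska cov` (about 3 at 20×).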